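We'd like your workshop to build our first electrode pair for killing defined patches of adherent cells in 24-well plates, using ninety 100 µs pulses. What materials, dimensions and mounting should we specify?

I'd specify two parallel 316L stainless steel pins, a 0.5 mm diameter anode and a 1.2 mm cathode, 2.2 mm apart centre to centre, held to 0.05 mm. Lethal trains of 100 µs pulses can coat a thin cathode with bubbles that distort the field, and widening it lowers its surface field to limit this. Results vary between labs, so watch for gas during your strongest train before ordering spares.

Have the tips ground flat, deburred and level, and leave the immersed metal bare. Stainless is stiff and cheap but corrodes at the anode, so ask for replaceable pins and ten spares. Platinum-iridium is better if dissolved iron would affect your assay.

Mount them in a PEEK plug that centres in the well, with a shoulder resting on the rim. Wells are roughly 15.6 mm across and 17 mm deep, but send a plate with the order because brands differ. Leave about 8 mm of pin exposed, and spring each lightly with 1 mm of travel so both touch the floor, since a small gap changes the field at the cells. Include orientation and polarity marks, covered terminals, strain relief and shrouded connectors rated for at least 1 kV, and use it under an interlocked cover. PEEK tolerates both ethanol and autoclaving.

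For the first run, use 300 µL of medium and pulse at 1 Hz, trying 100, 200 and 300 V alongside a sham with the pins lowered. That gives roughly 600, 1,200 and 1,800 V/cm midway between them, and should take you from separate spots to a merged patch. Expect a little over 1 A at the top setting. Keep the volume constant, replace the medium afterwards to limit pH damage, and stain with calcein AM and propidium iodide at about three hours, since detachment and regrowth can shrink patches overnight. Measure at the anode, as cells may peel near the cathode.

If you want a rectangular patch with a more uniform field, ask for a second insert with two plates, 5 mm wide and 2 mm apart. For a round patch, use a central anode pin inside a ring about 6 mm across. Both draw more current, so check your generator's limit.

Before using cells, ink the tips and lower them into a dry well. Two complete dots confirm contact and let you measure the true spacing under the microscope.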